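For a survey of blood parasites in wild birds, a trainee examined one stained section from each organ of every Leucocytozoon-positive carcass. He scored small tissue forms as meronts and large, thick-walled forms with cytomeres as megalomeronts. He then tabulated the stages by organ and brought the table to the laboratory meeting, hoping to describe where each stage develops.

The review found a missing step: his large forms could include vessels packed with ordinary meronts. He was asked to recut them and stain for smooth muscle actin. A labeled wall, supported by lining cells, luminal erythrocytes and branching, should be rescored as an intravascular meront cluster. One enlarged host cell containing a central body, its oversized nucleus, counts as a megalomeront. Unresolved forms get their own column. No single sign settles the matter, and the combination's accuracy is unknown, so he must compare successive sections before rebuilding the table.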